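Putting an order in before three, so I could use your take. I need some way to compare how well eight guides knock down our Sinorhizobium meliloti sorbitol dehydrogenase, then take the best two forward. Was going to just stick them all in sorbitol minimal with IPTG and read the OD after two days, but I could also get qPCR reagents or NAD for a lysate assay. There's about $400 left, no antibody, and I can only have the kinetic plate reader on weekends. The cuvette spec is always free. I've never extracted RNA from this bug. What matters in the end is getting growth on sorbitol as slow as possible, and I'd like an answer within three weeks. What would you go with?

I'd rank them by growth rate on sorbitol and skip both the qPCR reagents and the NAD. Growth is what you care about, but a single reading at two days could hide the differences because slow strains have time to catch up. Today, just order cuvettes, clear 96-well plates and any IPTG, sorbitol or medium supplements you're short of, including biotin.

Grow all eight strains and a non-targeting control at 30°C in minimal medium with succinate or glucose, antibiotic and IPTG (your usual concentration, or 0.5 to 1 mM). Allow five or six doublings, roughly a day, so repression is established before they meet sorbitol. Wash twice in carbon-free medium and inoculate at an OD600 of about 0.02 into 0.2% sorbitol with IPTG and antibiotic.

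On the first weekend, run three independent colonies per strain on both sorbitol and the preculture carbon source, which exposes guides that make cells generally sick. That takes 54 wells, leaving six inner wells for blanks and no-carbon controls. Fill the outer wells with water to limit evaporation, and read every 15 to 20 minutes with shaking for at least 48 hours. Streak the strains about a week ahead, since colonies take three days or so.

Rank by the slope of log OD over a common OD range, and be wary of cultures that stall and then take off, as these may be escapers. Repeat the best three or four on the second weekend, with and without IPTG, then choose the two that are consistently slowest on sorbitol but healthy on the other carbon. That leaves the third week spare.

In that repeat, include wells that first get IPTG in early exponential growth on sorbitol, with more than three doublings left. This can slow growth more than adding it at inoculation, possibly because induction during lag favours weakly repressed cells. It may not beat pre-induction, so compare minimum growth rates before the sorbitol runs low.

If you miss a reader slot, shaken flasks and three or four cuvette readings a day will do. The lysate assay is only worth buying if all eight grow almost normally and you need to know how much activity remains. Learning RNA extraction for qPCR could consume most of your budget without changing your choice.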